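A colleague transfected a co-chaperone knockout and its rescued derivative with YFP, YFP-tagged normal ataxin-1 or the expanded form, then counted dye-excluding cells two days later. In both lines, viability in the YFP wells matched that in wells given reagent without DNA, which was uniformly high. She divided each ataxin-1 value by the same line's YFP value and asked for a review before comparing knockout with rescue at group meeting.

Rejecting her figure because it divides by YFP would be a mistake. That calculation misleads when the tag itself kills cells with weak protein quality control, lowering one line's denominator and masking its vulnerability. Here, V(YFP) / V(reagent only), where V is the viable fraction, is about one in the exact lines being compared. YFP is therefore a sound reference, and it better matches the transfected populations. She should present V(ataxin-1) / V(YFP) for both forms in each line, as planned.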